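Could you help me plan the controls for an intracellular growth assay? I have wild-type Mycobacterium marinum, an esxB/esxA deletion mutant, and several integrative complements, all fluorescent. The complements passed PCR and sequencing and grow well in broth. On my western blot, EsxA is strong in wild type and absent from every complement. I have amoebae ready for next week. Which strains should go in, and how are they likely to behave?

Include two or three of those complements, and provisionally expect growth near wild type. Very little EsxA appears to be needed inside amoebae. Your strong band shows that the antibody detects wild-type amounts, but a much smaller, sufficient amount could leave an empty lane. Predicting mutant-like growth could therefore be wrong by nearly the entire difference between your controls.

Choose the clones now, on correct integration, an intact insert, absence of the native locus, and healthy broth growth. Run them beside wild type and the mutant at similar starting loads, following fluorescence for about 72 hours at 25°C in at least three independent experiments.

Divide each curve by its first reading. At a time fixed beforehand, calculate (complement − mutant)/(wild type − mutant), and report every clone with its variation between experiments. Accept those that consistently exceed zero and approach one.

The evidence behind my expectation is narrow, and some clones without a band may fail, so this assay is your check. Describe the blot separately as an expression result.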